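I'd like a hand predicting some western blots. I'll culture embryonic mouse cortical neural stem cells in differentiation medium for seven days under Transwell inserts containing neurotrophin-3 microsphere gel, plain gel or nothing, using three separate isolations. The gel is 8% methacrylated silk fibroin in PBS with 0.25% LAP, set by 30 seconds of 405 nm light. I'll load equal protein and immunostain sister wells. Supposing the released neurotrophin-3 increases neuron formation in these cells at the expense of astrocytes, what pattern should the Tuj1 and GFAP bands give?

Tuj1 reports neuronal βIII-tubulin and GFAP mainly reports astrocytes, so at equal protein loading the bands roughly track each lineage's share of the culture. Seven days is enough for both markers to develop.

The first concern is whether the carrier harms the cells. The crosslinked silk stays in the insert, so only leached material reaches them. LAP at 0.25% is about 8.5 mM, and much of it may survive a 30-second cure. Assuming roughly 100 µL of gel and 2 mL of medium, complete escape would give about 0.4 mM, with the same concentration of lithium. Small molecules leave a millimetre of gel within hours, so the first medium change removes most of this. That exposure is below the millimolar levels usually associated with marked LAP toxicity or lithium signalling, and the cells are not illuminated during curing. To distort the answer, it would have to remove one lineage selectively and do so differently between the two gels. That is unlikely, and plain gel against no gel would expose any carrier effect.

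The second concern is saturation of the readout. As a rough illustration, neurons rising from 20% to 35% while astrocytes fall from 60% to 45% would raise Tuj1 about 1.75-fold and lower GFAP by a quarter. Both proteins are abundant, so overexposure could flatten such changes, but ordinary exposures within the linear range will preserve them. The sister wells will show whether cell proportions changed as well as protein per cell.

The neurotrophin-3 gel should give a stronger Tuj1 band, at about 50–55 kDa, and a weaker GFAP band, at about 50 kDa, than either control. Plain gel and no gel should look similar, and the loading control should be even. Because the two markers run so close together, they need separate blots or distinct fluorescence channels. Immunostaining should agree, showing a higher fraction of Tuj1-positive cells and a lower fraction of GFAP-positive cells.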